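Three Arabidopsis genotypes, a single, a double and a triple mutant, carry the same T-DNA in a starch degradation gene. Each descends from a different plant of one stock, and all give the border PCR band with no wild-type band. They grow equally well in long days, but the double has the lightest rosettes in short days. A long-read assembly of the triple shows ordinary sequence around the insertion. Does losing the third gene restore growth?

Different plants founded these lines. PCR reports only insertion presence and intact-allele absence, so a homozygous stock can contain chromosomes with and without a neighbouring duplication. Each line can fix either, unnoticed in long days. The triple's assembly therefore cannot vouch for the double, and each line needs its own long reads and assembly.

Reads accumulate in proportion to copy number. With k duplicated homologues, windowed depth divided by the genome median is about (2 + k)/2, giving 1, 1.5 or 2. Plot this across several hundred kilobases on both sides in every line before inferring rescue.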